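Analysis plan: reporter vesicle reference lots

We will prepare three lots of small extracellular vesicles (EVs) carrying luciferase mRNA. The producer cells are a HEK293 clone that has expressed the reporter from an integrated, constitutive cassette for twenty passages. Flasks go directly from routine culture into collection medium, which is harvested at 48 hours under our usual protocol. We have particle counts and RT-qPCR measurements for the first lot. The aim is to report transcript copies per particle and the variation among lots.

We will keep the single 48-hour harvest. Collection time needs special attention when cells are loaded by one round of plasmid nanoelectroporation. EV mRNA can then peak at about 8 hours and fall while expression and secretion remain high, so a long collection dilutes the loaded vesicles. Our clone expresses an integrated cassette continuously and receives no pulse. There is no poration response to time the harvest around, and thus no reason on those grounds to divide it into early fractions.

For each lot, we will record cell number and viability, isolate small EVs by size exclusion, and count the particles. Extracted RNA will be treated with DNase and quantified against a synthetic luciferase mRNA standard curve, alongside reactions lacking reverse transcriptase.

Loading will be total transcript copies divided by total particles, with both corrected for dilution and the fraction of the lot assayed. We will report each lot's value, the mean and the coefficient of variation. These values will describe average loading over the 48-hour collection.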